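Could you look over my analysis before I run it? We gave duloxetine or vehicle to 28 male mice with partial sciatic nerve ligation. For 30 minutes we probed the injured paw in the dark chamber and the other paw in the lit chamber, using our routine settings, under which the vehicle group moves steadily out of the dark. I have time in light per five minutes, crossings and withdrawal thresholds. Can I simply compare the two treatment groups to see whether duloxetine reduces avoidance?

Yes, go ahead. A straight comparison misleads when it averages a sex that learns avoidance with one that does not, as can happen with female mice on a protocol that works in males. Your animals are all male and their controls leave the dark, so that dilution cannot arise here. Subtract each mouse's first-bin percent time in light from its last, and report the difference between treatments with a confidence interval. A smaller rise on duloxetine indicates reduced avoidance in males. Read it alongside crossings and thresholds as usual.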